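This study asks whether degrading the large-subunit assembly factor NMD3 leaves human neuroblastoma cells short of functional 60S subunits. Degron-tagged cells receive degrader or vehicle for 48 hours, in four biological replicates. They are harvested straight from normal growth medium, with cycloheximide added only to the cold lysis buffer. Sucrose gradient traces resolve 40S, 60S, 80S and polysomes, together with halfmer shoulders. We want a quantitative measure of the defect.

Halfmer area will be the primary outcome, supported by the ratio of free 60S to free 40S.

Halfmers are misleading when anisomycin is used to provoke collisions and the shoulders are credited to ZNF598-dependent splitting, because the drug induces them even in cells lacking ZNF598. Our cells receive no collision-inducing challenge, and our question concerns subunit supply. The conventional interpretation therefore applies: when 60S subunits are scarce, 40S complexes wait on mRNAs for a partner and appear as halfmers.

We will subtract a blank gradient from each trace and delimit the shoulders following the 80S and disome peaks by one rule, with sample identities hidden. Their summed area will be divided by total ribosomal absorbance. We will calculate degrader minus vehicle within each replicate and report the mean difference with its 95% confidence interval, treating the log 60S-to-40S ratio in the same way.

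More halfmers together with a lower ratio will support a 60S shortage. More halfmers with ample free 60S will prompt us to examine subunit joining.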